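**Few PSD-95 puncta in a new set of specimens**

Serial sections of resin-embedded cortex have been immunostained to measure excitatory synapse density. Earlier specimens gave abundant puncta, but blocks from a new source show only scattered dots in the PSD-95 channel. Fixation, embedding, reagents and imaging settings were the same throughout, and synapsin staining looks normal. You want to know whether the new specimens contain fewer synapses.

**Likely cause:** Check how the tissue was obtained. Clone K28/43 labels mouse and surgical human cortex but gives almost no specific signal in identically processed autopsy cortex. The protein is still there, so these counts can falsely suggest massive synapse loss.

**Remedy:**

1. Try sibling clones before altering the protocol. For autopsy tissue, begin with K28/77, with K28/74 and K28/37 as alternatives.
2. Titrate on serial 70 nm sections of the affected material, covering several donors. Add synapsin and an independent PSD-95 antibody.
3. Look for puncta that continue through two or more sections beside synapsin, away from nuclei and inhibitory synapses. Exclude autofluorescent lipofuscin.
4. Favor the clone with both many reference-confirmed synapses per unit volume and a high fraction of its puncta at those synapses.
5. Stain every cohort with that clone, and reproduce any remaining deficit with a second one.

**Limits:** Evidence for the autopsy failure is thin and qualitative, so confirm it by staining neighboring ribbons with the old and new clones. No correction factor exists to rescue the original counts.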